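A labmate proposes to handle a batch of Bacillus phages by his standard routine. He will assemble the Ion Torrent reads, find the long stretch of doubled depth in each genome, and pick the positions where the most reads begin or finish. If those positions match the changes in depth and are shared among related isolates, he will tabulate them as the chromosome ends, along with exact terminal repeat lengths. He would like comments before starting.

The routine will find the repeats, but it does not justify exact numbers. In Ion Torrent libraries of Bacillus phages with long direct terminal repeats, a peak that passes all his checks can still be about 75 bp inside the real end, even with the opposite end correct. His repeat would then be too short. Depth and read edges come from the same library, and the offset recurs across isolates, so their agreement offers no protection.

He should keep the peaks as guides for run-off Sanger sequencing. Each end needs an outward-facing primer in the repeat, starting 150–250 bp from the peak, with virion DNA as template. The trace should fall to about half height where Taq runs off and adds an untemplated A, and the last base before that A is the terminus. A trace lacking both signs calls for another primer further along.

I recommend that he label the draft lengths as likely minimums, run both reactions for each phage, and fill in the final table from the Sanger positions.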